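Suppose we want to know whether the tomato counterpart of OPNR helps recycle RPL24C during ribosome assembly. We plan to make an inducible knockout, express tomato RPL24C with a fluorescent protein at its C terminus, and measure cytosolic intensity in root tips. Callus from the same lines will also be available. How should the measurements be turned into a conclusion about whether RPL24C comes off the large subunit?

Begin with what the microscope collects. After background subtraction, cytosolic intensity is roughly proportional to B + F, where B is the concentration of particle-bound fusion and F is that of free fusion. A knockout therefore changes the signal in proportion to ΔB + ΔF. Retention gives a visible rise only if the fusion is retained like the native protein and the sum grows beyond ordinary variation.

Those conditions cannot be assumed. In Arabidopsis root meristems, RPL24C-YFP is bright in the cytosol beforehand and fades after OPNR complex knockout, yet native RPL24C accumulates in cytosolic 60S fractions from knockout callus. The baseline may hide retention, or the tag may disturb recycling, and the cause remains unsettled. Whether tomato behaves similarly needs checking, which leads to this procedure.

1. Image the fusion in several induced and age-matched mock roots with identical settings, and verify the knockout. Keep it if it starts mainly nuclear and rises in the cytosol. This tests responsiveness but cannot separate masking from a tag artefact.
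2. Otherwise, follow a factor expected to leave later. YFP-NOG1-1 starts nuclear and gains cytosolic signal in the Arabidopsis knockouts, so try its tomato equivalent and give it the same check. BUD20-YFP is another candidate. The release order is inferred from yeast, making this indirect evidence.
3. Start from the Arabidopsis schedule, adjusting as needed. For an estradiol system, give five-day-old seedlings 5 µM β-estradiol and image three days later. Score background-subtracted cytosolic gain against variation among controls.
4. Separate particles from free protein physically. Extract callus without detergent six days after induction, run a 15% to 60% sucrose gradient, and analyze the 60S fractions by mass spectrometry. Normalize to total signal and compare native RPL24C with wild type. This measures co-sedimentation rather than release itself.

If the substrate fusion stays flat or dims, base the conclusion on the replacement reporter and the fractions.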